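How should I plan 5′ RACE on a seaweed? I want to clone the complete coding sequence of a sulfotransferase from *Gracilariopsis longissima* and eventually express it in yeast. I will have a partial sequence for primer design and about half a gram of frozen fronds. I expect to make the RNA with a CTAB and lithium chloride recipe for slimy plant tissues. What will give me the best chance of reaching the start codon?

RNA from *G. longissima* comes out more intact, and several times more plentiful, with phenol-free guanidine lysis and a silica column than with CTAB and lithium chloride. Why this happens is still an open question, but it matters for you. Reverse transcription stops at a break, so damaged templates give short RACE products that can miss the start codon. Fix the RNA before tuning primers.

Take 150–200 mg of frozen powder and give it a minute on the vortex in 0.5 mL of buffer (8 M guanidine hydrochloride, 20 mM MES, 20 mM EDTA). Pellet the debris at 15,000 × g for five minutes. Add one volume of absolute ethanol to the supernatant and pass it through a silica RNA column. Rinse with 400 µL of 3 M sodium acetate, then two 500 µL lots of 70% ethanol. Dry by spinning and collect in 20 µL of water.

If you prefer to buy something, get the regular RNeasy Plant Mini kit, as PowerPlant yields poorly here. Digest with DNase, check the ribosomal bands, and use your most intact column preparation for RACE.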